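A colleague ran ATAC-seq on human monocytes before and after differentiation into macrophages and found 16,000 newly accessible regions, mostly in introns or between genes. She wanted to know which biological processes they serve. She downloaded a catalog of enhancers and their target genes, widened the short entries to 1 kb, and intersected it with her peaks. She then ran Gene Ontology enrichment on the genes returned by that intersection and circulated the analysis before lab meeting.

The intersection needs revising, because it silently removed every peak the catalog does not cover. Links are useful for reaching targets beyond intervening genes, but catalogs are so incomplete that using them alone discards real signal. Expect an advantage over plain nearest-gene assignment only once the unlinked peaks are restored. Rebuild the analysis in this order.

1. Give peaks within 5 kb of a transcription start site to the nearest gene. Leave them out only if the question is specifically about distal regulation.
2. Define enhancers by pooling DNase hypersensitive sites and CAGE enhancers across cell types, then subtract the promoter windows.
3. Undo the widening. Extending enhancers to 1 kb harms enrichment far more often than it helps.
4. Connect enhancers to genes using the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations. Allow multiple targets, but do not count mere enclosure in a CTCF loop.
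5. Give every distal peak still lacking a target to the gene with the nearest start site. This is the essential repair, and the map should now span the entire genome.
6. Test with Poly-Enrich or another method that adjusts for each gene's assigned sequence length, since larger territories collect more peaks by chance.

To check the map, use public transcription factor ChIP-seq data. Take each factor's own GO biological process terms containing 15–2,000 genes as positives, and draw equally many size-matched negatives, excluding close relatives of the positives. At FDR < 0.05, count true positives, false positives and false negatives, and average F1 = 2TP/(2TP + FP + FN) over ten draws. Compare against nearest-gene assignment with a paired Wilcoxon test on identical peak sets, then confirm on held-out factors.

This score is only a proxy for real regulation and favors coverage. Any claim about one enhancer's target needs stricter evidence from macrophages.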